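Anyone filming nematodes might suppose that a change in gait must alter how much the animal bends. But bending includes both steady undulation and turning, and one tends to wane as the other grows. Their combined measure can barely move while the behaviour changes markedly.

Microbiologists comparing two strains across graded suppression of a gene can miss an effect too. For the most sensitive genes, both strains collapse under all but the lightest suppression, so their one real difference disappears into the average. Each summary conceals the component where the action is.

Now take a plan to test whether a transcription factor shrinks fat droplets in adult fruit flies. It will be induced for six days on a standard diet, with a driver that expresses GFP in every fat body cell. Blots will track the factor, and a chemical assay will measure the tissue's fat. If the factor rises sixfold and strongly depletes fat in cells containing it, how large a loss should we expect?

Both assays add up cells, so any that stay unchanged will muffle the result, much as the uninformative suppression levels do. No opposing response like the worm's is needed. And in this tissue, uniform GFP can coexist with a factor detectable in only about one cell in four. Even if those cells lost eighty percent of their fat, the total would fall just twenty percent, provided their neighbours were unaffected. A potent regulator would look feeble.

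The forecast therefore needs this construct's own responding fraction. Stain for the factor after the same six days, mark all nuclei independently, and count cells exceeding a threshold set from uninduced flies. Expect a direct fat loss of roughly that fraction times the loss per responder. Reinterpret the blot as well: if a quarter of otherwise similar cells account for the whole rise, sixfold in the tissue means 1 + 5/0.25, or 21-fold, in them.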